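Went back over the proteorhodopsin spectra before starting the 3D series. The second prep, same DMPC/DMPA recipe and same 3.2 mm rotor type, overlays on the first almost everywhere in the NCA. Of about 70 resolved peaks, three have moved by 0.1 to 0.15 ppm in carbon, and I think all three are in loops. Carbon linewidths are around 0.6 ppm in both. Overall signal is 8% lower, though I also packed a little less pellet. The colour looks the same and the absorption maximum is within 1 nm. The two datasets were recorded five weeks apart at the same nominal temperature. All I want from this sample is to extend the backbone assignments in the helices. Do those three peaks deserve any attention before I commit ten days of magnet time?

No, go ahead with the 3D series. Shifts of 0.1 to 0.15 ppm are a quarter of your linewidth at most, and three out of 70 is very good agreement between preps. Loops respond to small differences in hydration, pH and actual sample temperature, while the unchanged linewidths and absorption maximum say that homogeneity and the retinal pocket are preserved. Even if one of the three turns out to be helical, the change is within the usual tolerance for linking spin systems.

The 8% lower signal fits with packing less pellet. Recovering the same signal-to-noise would take about 18% more scans, which I'd only consider for the weakest experiment.

Record the experiments you need for the sequential walk on this rotor, and use its own NCA as your reference. Acquire them in blocks of about a day with a quick 1D CP between blocks, so you can correct field drift and touch up the transfer conditions before summing.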